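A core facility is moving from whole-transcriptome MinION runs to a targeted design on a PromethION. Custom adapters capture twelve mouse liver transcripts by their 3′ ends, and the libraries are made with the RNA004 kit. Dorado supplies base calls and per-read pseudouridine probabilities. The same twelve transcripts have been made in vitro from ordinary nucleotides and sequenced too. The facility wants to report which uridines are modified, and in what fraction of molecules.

Start with what the pore records. About nine bases influence the current, and pseudouridine perturbs it. Software then makes two decisions: which base passed, and whether it was modified. RNA002 basecallers often answered the first with C. RNA004 basecalling usually answers U, leaving the evidence in the modification call. Neither targeted capture nor a larger instrument changes this.

A fully modified site can therefore show only a few percent mismatch, and requiring mismatch would discard it. C calls may also come from variants or mismapping, so they cannot be counted as modified.

Now let p be true occupancy and f the chance of calling an unmodified U modified. Assuming modified bases are reliably recognised, the expected called fraction is p + (1 − p)f. For small f, subtracting f approximately recovers p. Since f depends on sequence context, the procedure follows.

1. Exclude genomic variants. Count reference-matching reads classified as modified, M, or canonical, U, and require M + U ≥ 20.
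2. Extract the reference 9-mer centred on each site.
3. Measure its f in the in vitro transcripts, using identical models and thresholds. Without that control, calls are provisional.
4. Calculate M/(M + U) − f. Keep and rank sites reaching 20%, however low their mismatch.
5. Flag low coverage, low-complexity sequence and other putative modifications within five bases. Test sites with high mismatch but little Dorado signal separately.
6. Reserve high confidence for independent support, such as chemical mapping of mouse liver. Replicate agreement is not validation.

To estimate chance passes, multiply the binomial probability of passing at rate f by the positions screened. This ignores systematic errors.

The supporting evidence covers few contexts, leaves partial occupancy untested, and is mixed across labs. Check key sites with matched modified and unmodified oligonucleotides, and recalibrate whenever the model changes.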